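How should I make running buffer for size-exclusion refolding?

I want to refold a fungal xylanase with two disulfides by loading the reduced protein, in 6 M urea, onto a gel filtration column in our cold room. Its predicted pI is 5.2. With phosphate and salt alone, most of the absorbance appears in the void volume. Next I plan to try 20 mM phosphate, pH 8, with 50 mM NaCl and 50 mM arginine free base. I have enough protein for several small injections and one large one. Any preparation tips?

Most people would dissolve everything and titrate the bottle to pH 8, but that can cancel part of what the additive does. Free-base arginine pushes such weak phosphate to roughly pH 10–10.5. Your protein may aggregate less there, plausibly because the molecules repel each other more strongly and their disulfides reshuffle faster.

Instead, bring the phosphate and salt to pH 8, stir in 8.71 g of arginine per litre, and note the reading at cold-room temperature. Keep one portion exactly as it is. Acidify two others with HCl, to 9 and to 8. Confirm that your column tolerates the highest value, as silica packings generally do not.

Equilibrate with each buffer in turn and make identical small injections, using fresh urea. Assay the collected fractions under the same conditions, including pH, and use the buffer giving the most total xylanase activity for the large run. A smaller void peak is not enough, because monomers can be misfolded.

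Support for the alkaline effect is limited, so pH 8 may still win. If the untitrated buffer does, check an aliquot in storage buffer and exchange promptly to limit alkali damage.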